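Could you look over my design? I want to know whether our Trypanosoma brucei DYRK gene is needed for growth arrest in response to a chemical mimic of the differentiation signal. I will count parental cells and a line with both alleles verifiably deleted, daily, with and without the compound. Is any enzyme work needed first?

No. Enzyme assays matter when a mutant protein is presumed inactive. In one divergent T. brucei DYRK, the β3 lysine-to-alanine mutant is about half active in vitro despite a dominant, knockout-like effect that several weaker mutants lack. Such controls need measuring against wild type and a mock purification.

Your line has both alleles deleted, so there is no mutant enzyme to assay. Seed replicate cultures at equal density, follow counts and viability, and compare each treated line with its untreated counterpart. Go ahead with the growth curves.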